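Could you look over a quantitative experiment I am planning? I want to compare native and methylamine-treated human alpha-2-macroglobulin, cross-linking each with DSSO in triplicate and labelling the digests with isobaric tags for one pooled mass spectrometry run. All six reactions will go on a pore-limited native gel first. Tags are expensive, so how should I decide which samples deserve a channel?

The customary screen drops any sample with subcomplex bands, and here that could eliminate your whole native arm. After DSSO, native A2M partly splits into dimers on these gels despite eluting as a tetramer in size-exclusion chromatography (SEC). The methylamine form is not known to split this way.

Give each form a solvent-only control. Run treated samples and controls at matched concentrations on Sephacryl S-300 HR, and collect the tetramer peaks without shoulders, handling both arms alike. If a control dissociates, fix the preparation or column conditions. If its partner alone yields too little tetramer, reject that reaction and lower the DSSO.

As for the cause, lysine modification may loosen an interface without bridging it, letting electrophoresis pull the halves apart. That is an untested suggestion. Some dimers could instead be free beforehand, too few or too rapidly exchanging for SEC to resolve. Your column runs cannot distinguish these accounts, and the plan is the same under both. Digest and tag every sample that yields enough intact tetramer, regardless of its dimer band.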